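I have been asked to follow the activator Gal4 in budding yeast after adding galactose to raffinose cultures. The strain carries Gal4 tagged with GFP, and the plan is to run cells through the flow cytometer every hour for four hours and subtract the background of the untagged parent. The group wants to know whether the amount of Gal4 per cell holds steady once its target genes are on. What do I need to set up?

The cytometer will count GFP whether or not Gal4 is still attached. In sophorose-induced Trichoderma reesei germlings, full-length GFP–XYR1 fades on blots of non-denaturing extracts while GFP-sized bands build up, yet the nuclei are said to be bright. That doesn't tell me how Gal4 behaves, so I need my own anti-GFP blot, matched in time to the cytometry.

An ordinary extract could mislead me too, because the fusion might break in the tube. I'll therefore split the one-hour and four-hour samples, lysing half our usual way and half immediately in TCA. They go on one gel that resolves the fusion from 27 kDa GFP, beside the untagged parent, a stable fusion and a light load of a GFP-only strain.

The TCA lanes decide it. If both are mostly full length, I'll use fluorescence as a proxy for Gal4 per cell, and drop our usual lysis if it makes fragments. If fragments are prominent even in TCA, I'll quantify the full-length band in those lanes and label the cytometry as GFP signal.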